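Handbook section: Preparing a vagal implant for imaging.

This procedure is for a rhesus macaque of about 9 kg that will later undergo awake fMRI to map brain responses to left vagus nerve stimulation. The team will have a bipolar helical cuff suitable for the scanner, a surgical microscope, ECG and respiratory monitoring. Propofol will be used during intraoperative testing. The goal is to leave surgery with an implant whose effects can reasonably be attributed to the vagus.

A map obtained after hasty cuffing could credit the vagus with responses to two nerves. In the left rhesus neck, the sympathetic trunk usually runs beside the vagus and in a minority of animals merges with it, so one cuff can capture both. The dissection is the most important part of this procedure.

1. Free about 3 cm of vagus and trace the trunk from end to end. Suspect merging wherever you cannot follow it, because merged nerves can pass for one.
2. Separate the trunk. If it is distinct, use standard microsurgery and preserve the epineurium. If it is merged, delicately open the shared sheath. Opening risks injury to the fiber bundles, so reserve it for that case.
3. Fit a helical cuff of 2 mm inner diameter, which works at 8–12.5 kg. Check by eye that the trunk is outside every coil, since a steady pulse and slower breathing cannot prove this.
4. With the animal breathing spontaneously under propofol, deliver 30-second biphasic trains at 30 Hz and 100 µs per phase. Rest at least 30 seconds between trains, and step up within 0.2–2 mA until breathing slows. Breathing shows vagal engagement better than heart rate does.
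5. Expect respiratory rate to roughly halve above about 1 mA, with little cardiac change. Watch the whole train, because slowing begins after about 15 seconds. These figures apply to propofol, so assess awake settings separately.
6. If heart rate rises, look for enclosed sympathetic tissue, reseat and retest. Enclosing such tissue appears able to speed the heart, although the evidence is limited.

Is this certain to give purely vagal stimulation? It is not, because some sympathetic fibers may remain within the vagus even after separation. You can rely on the dissection as a workable way to keep the trunk itself out, and on slowed breathing as a sign of vagal engagement. Close once you have seen both the excluded trunk and the respiratory response, and have followed up any rise in heart rate.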